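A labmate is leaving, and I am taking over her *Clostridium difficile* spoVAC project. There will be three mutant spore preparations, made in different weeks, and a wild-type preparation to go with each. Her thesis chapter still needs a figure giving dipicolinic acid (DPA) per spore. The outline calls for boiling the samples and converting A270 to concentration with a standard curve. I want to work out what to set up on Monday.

I should not put those boiled absorbances straight onto a standard curve. Although spoVAC spores contain almost no DPA, their supernatants can absorb strongly at 270 nm, sometimes well above wild type before boiling. The curve would convert that absorbance into DPA that is not there. I will build the controls in from the start.

The background varies between preparations, so one unboiled mutant sample cannot stand for all three weeks. I need six pairs, including the wild types.

1. From each preparation, I will take two equal aliquots of about 2 × 10^7 spores in 1 ml of buffer, noting the count for the final calculation.
2. I will boil one for an hour and hold the other at 37°C for an hour.
3. I will pellet the spores and collect all twelve supernatants.
4. I will read A270 and subtract each unboiled value from its boiled partner. This cancels their shared background. I will keep the raw values as well, because a high unboiled reading or a small rise is the warning sign.
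5. I will assay the same supernatants by terbium fluorescence, which eliminates the false signal and clearly separates this mutant from wild type. Each gets two wells containing 10 µl of supernatant in 115 µl of 1 mM Tris and 150 mM NaCl, one with 800 µM terbium chloride and one without.
6. I will set up DPA standards in the same buffer and dilute them into wells just as I do the samples.
7. After 15 minutes, I will read with excitation at 270 nm and emission at 545 nm, then subtract each terbium-free well from its partner.

The boiled wild type should give a strong signal, showing that release and detection both worked. I will convert the terbium-dependent fluorescence to total DPA in each boiled aliquot, divide by its spore count, and use those values for her figure.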